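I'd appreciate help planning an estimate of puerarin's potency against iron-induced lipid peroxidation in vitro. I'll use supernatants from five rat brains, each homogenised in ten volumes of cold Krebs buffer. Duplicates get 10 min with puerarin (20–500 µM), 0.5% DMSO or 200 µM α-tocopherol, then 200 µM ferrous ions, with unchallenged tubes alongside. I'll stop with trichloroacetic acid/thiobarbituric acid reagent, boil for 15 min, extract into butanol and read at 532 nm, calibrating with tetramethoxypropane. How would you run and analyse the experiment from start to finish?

Run it as you've outlined, fit one inhibition curve per brain, and report the geometric mean IC50 with its 95% confidence interval, using n = 5.

Keep the homogenates on ice, clear them at low speed so that membranes remain in the supernatant, and adjust them to equal protein. Use about six puerarin concentrations, such as 20, 40, 80, 160, 320 and 500 µM, with 0.5% DMSO in every tube. After the 10-minute pretreatment, add freshly dissolved ferrous salt and incubate at 37°C for a fixed time, typically about 30 minutes, while the vehicle signal is still rising. Stop, boil for 15 minutes, cool, extract with equal volumes of butanol, centrifuge and read the upper phase at 532 nm. Take the tetramethoxypropane standards and reagent blank through the same steps.

Average the duplicates and convert to nmol malondialdehyde equivalents per mg protein. For each brain, percentage inhibition is 100 × (iron with vehicle − iron with puerarin)/(iron with vehicle − unchallenged). Fit this against log concentration and average the five log IC50 values. Tocopherol should inhibit clearly. If puerarin never reaches 50%, report an IC50 above 500 µM together with the inhibition achieved.

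Puerarin's own contribution to the colour would matter if it absorbed near 532 nm or consumed the reagent. However, it is an essentially colourless isoflavone that absorbs in the ultraviolet, thiobarbituric acid is in large excess, and the strong acid breaks up weak iron–phenol complexes. You can therefore read a falling signal as less peroxidation.

Pairing within brains removes differences in lipid and endogenous antioxidant content, while duplicates only improve the precision of each point. Quote the IC50 with the iron concentration, protein concentration and incubation time, since potency in this assay depends on all three.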